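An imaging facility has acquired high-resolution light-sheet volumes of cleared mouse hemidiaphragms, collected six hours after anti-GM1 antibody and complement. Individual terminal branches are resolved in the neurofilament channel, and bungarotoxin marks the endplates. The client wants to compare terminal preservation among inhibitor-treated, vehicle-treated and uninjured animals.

Most analysts would first total the neurofilament-positive voxels at each endplate. But a total ignores arrangement, and this injury can split branches into pieces that stay and stain. Intact and ruined terminals can thus have equal volumes, so preservation must be read from continuity.

Confirm the breakup in pilot volumes, then sample 100 or more endplates per animal from bungarotoxin alone. Inspect them blind in three dimensions, labelling each unbroken, fragmented or empty. Compare groups on each animal's 100 × unbroken / total, so that fragmented and empty endplates both count as damage.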